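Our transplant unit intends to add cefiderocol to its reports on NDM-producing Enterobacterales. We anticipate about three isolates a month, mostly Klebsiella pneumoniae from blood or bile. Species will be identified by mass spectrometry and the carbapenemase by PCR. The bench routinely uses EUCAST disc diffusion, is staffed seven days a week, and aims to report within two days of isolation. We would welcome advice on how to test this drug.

Review: The tempting course is to extend a familiar assay to a drug whose action depends on its surroundings. An assay can then report partly on its own medium, and where true values sit near the dividing line, that is enough to change the answer.

Cefiderocol enters bacteria through iron uptake, and agar composition probably joins disc brand and near-breakpoint susceptibility in distorting its zones. With metallo-β-lactamase producers like yours, the recognised result is false resistance. A transplant patient could lose one of very few treatments. Retesting only within EUCAST's area of technical uncertainty (ATU) would not prevent this, because zones below it also often belong to susceptible isolates.

With three isolates a month, I recommend broth microdilution as your primary test. Use iron-depleted, cation-adjusted Mueller-Hinton broth, or a validated commercial equivalent after checking EUCAST's product warnings. Inoculate at 5 × 10⁵ CFU/mL and incubate in air at 35 ± 1°C for 18 ± 2 hours. Read the first well with a button under 1 mm or only faint haze, and report susceptible at ≤2 mg/L, subject to the current table. If you also run discs, release only susceptible zones outside the ATU, and hold all others until the broth is read.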